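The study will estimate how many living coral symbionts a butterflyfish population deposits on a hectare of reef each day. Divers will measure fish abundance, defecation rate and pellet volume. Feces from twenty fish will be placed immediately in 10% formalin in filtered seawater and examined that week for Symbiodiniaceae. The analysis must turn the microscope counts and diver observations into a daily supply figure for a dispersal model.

The fixative is 10% formalin, which leaves live and dead Symbiodiniaceae distinguishable with trypan blue. Cells living at fixation retain their golden-brown color, whereas cells already dead stain blue. Using total counts would carry dead cells into the supply figure, so we will use brown counts.

Samples will be homogenized, filtered through 120 µm and then 20 µm mesh, and stained for five minutes with 0.16% trypan blue. Healthy and heat-killed controls will share their fixation, storage and staining. We will identify symbionts by shape and make eight hemocytometer counts per sample.

Each fish's live density will equal its brown-cell concentration multiplied by the total fixative and stain dilution. Fish will be the replicates, and those without brown cells will enter the mean as zeros. Daily supply will be mean live cells per milliliter × milliliters per pellet × pellets per fish per day × fish per hectare.

Fatally damaged cells might still exclude dye, and evidence of growth requires unfixed material. We will therefore enter the result as estimated live cells deposited, without converting it to a number able to grow.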